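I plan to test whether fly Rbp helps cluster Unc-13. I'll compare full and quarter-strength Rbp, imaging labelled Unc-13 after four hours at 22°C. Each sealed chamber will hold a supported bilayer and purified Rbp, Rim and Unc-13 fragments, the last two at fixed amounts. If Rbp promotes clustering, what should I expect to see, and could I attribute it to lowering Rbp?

You're reducing one component and reading the outcome through its associates, so I first asked whether their supply could shrink too. It does in larval motor neurons, where prolonged Rbp RNAi approximately halves unc-13 mRNA and lowers Rim and cac, possibly through linked regulation. Dim clusters there might just mean less Unc-13 was made, so partner levels must be measured.

That requires a cell making and clearing its components. Your chambers have no gene expression, and contain whatever you pipette in.

If Rbp promotes clustering, expect less Unc-13 in clusters and more dispersed, provided Rbp is limiting at the lower dose. Run it as designed, and attribute a reproducible difference to Rbp.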